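A tumour immunologist would naturally assume that a probe for a particular T cell receptor finds every cell carrying it. From today's reading, it needn't. After vaccination against a self antigen, such probes can find fewer cells in tumours than a cytokine assay does, probably because the impaired cells' receptors are too sparse or bind too weakly.

What I take from this is that every label has a threshold, and altered cells can sink beneath it. Now for my own job.

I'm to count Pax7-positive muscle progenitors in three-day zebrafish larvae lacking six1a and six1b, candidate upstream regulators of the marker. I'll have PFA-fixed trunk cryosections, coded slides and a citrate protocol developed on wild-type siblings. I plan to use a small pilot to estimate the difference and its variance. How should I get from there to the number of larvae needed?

My antibody corresponds to the probe, and mutant progenitors to the impaired T cells. If they hold less Pax7, the pilot will exaggerate their loss, and a row of zeros will shrink the variance too. I'd calculate too few larvae, for an effect that was partly staining.

A mutation can dim cells enough that a stain validated in siblings declares them absent. That is probably why citrate and Triton miss PAX7 cells in Six1/2/4/5 knockout mouse fetuses, where detection needs acetone at −20°C for 10 minutes and 10 minutes of air-drying before blocking. In fish this is only a suspicion, and acetone can damage epitopes. So I'll first compare citrate, acetone and both on neighbouring mutant sections containing muscle, with no-primary controls. I'll pilot both genotypes with the treatment that best reveals mutant nuclei, and calculate sample size from those counts per muscle area.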